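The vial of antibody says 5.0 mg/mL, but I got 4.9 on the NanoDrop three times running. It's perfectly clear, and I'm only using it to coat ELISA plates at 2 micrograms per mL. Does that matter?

No, it doesn't matter. A 2% difference is within normal NanoDrop and pipetting error, and coating at 1.96 rather than 2 µg/mL won't noticeably change your ELISA. Use the labelled 5.0 mg/mL and dilute 1:2,500. For one plate at 100 µL per well, add 4.4 µL to 11 mL of coating buffer and coat as usual.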